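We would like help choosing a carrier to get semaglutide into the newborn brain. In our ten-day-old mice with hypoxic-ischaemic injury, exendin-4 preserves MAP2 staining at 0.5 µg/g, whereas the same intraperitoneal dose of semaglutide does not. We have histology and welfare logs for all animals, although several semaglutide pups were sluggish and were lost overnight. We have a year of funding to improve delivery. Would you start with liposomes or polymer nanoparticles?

The sluggish pups and overnight losses in your semaglutide arm suggest a systemic effect that poor brain entry would not explain. At that dose, injured neonates can become hypoglycaemic within about 30 minutes and remain so into the next day, while exendin-4 leaves glucose alone. The resulting damage may erase real protection, so you could spend your year solving a delivery problem that does not exist.

Before choosing a carrier, follow glucose in injured pups on each drug and vehicle, sampling before the dose and at 0.5, 2 and 24 hours. Compare mortality as well. If readings are low, supply 2 mg/g glucose orally and retest to see whether that suffices. Next, run six groups: vehicle, 0.5 µg/g and 0.25 µg/g semaglutide as single injections, each with or without glucose. This explanation is still provisional, and that layout separates the effects of dose and supplementation. Add temperature monitoring and a 30-minute brain cAMP assay as an indirect check of engagement.

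If plain semaglutide now protects, you may need no carrier. Revisit formulation if protection and engagement both remain poor with glucose normal.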